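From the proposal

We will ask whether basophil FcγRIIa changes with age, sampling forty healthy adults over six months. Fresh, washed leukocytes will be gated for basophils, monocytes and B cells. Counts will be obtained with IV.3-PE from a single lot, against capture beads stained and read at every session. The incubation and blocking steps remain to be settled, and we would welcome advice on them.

Reviewer's comments

Drift over six months is the obvious objection, but calibrating at every session answers it.

My concern is that an absolute count forces you to saturate, on a cell where the target is outnumbered by a closely related receptor. An antibody that discriminates well when dilute may bind both when concentrated. Calibration then faithfully converts the unwanted binding into extra sites.

Basophils carry on the order of ten FcγRIIb sites for each IIa site. Your counts could therefore be too high, and an age trend in IIb could be published as one in IIa.

Please state that saturating IV.3 can recognise FcγRIIb, and build the protection into the routine stain. Keep cells on ice with azide. There is no need to forgo Fc block, as Human TruStain FcX can preserve specific detection, although it won't stop this binding. Follow it with unlabelled 2B6 N297Q, an aglycosylated anti-IIb antibody, at 10 µg/mL for roughly 15 minutes. Leave that in when adding IV.3 and the gating antibodies. Budget for 2B6 in every measurement tube, because one validation run says little about the next donor's IIb.

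Other groups have had mixed results, so include unblocked comparisons. Your existing gates supply the test: 2B6 should bring B cells close to background and leave monocytes alone. If B cells stay positive, raise the dose.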